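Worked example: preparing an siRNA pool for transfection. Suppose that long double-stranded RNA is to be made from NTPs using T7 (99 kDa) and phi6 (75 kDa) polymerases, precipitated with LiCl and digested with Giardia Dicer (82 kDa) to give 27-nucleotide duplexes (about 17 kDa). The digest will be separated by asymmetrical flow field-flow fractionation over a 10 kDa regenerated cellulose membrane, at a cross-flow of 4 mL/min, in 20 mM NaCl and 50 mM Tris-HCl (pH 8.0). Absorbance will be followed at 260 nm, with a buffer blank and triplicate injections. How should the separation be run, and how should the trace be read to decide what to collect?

The cross-flow pushes molecules towards the membrane, and smaller ones diffuse back into faster streamlines and elute first. Anything well below 10 kDa leaves through the membrane.

Could leftover NTPs or enzymes elute with the siRNA? LiCl precipitation removes most of the NTPs and polymerases, and the remaining nucleotides, at about 0.5 kDa, wash through the membrane during focusing. The enzymes have hydrodynamic radii of roughly 3.5–4 nm, against a little over 2 nm for the duplex, so they should elute later. Neither should appreciably contaminate the siRNA peak.

Equilibrate the channel, inject a modest load, focus for several minutes and elute at 4 mL/min cross-flow. Then ramp the cross-flow down to release the largest material. After subtracting the blank, expect a small void peak, a strong siRNA peak, and then partial digests and any uncut RNA. The enzymes contribute little absorbance at 260 nm. Collect the centre of the siRNA peak, omitting its trailing shoulder, and pool matching fractions from the triplicates. Confirm the size on a gel, then concentrate and desalt for transfection.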